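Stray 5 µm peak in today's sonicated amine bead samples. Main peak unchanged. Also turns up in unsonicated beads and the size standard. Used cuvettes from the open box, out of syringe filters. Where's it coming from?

Most likely it's dust, from the open box of cuvettes or from unfiltered diluent. A peak that also appears in unsonicated beads and the size standard points to something they share, so sonication isn't the cause, and with the main peak unchanged your beads are very probably fine. Large particles scatter so strongly that a few specks are enough, and 5 µm is near the top of the DLS range, where the software tends to put anything big and slow.

The quickest check is to run the standard in a cuvette from a sealed box, using the same diluent. If you have no sealed ones, rinse one three times with water straight from the ultrapure system, which usually has its own 0.2 µm final filter. If the peak goes, it was the cuvettes. If it stays, make a fresh dilution with that water in a rinsed tube, using new tips. If that clears it, replace your diluent. Take three runs each time, because dust drifts in and out of the beam and shows as spikes in the count rate.

If it survives both, look for small bubbles, which form as cold liquid warms in the holder. Bring samples to room temperature, pipette down the wall, tap the cuvette and allow two minutes to equilibrate. A peak that persists in a clean, fresh standard is the point to ask the instrument's owner to check the cell holder and run their own standard.

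Today's main peak sizes should be usable, provided the standard's main peak is where it normally sits. Dust inflates the Z-average and PDI, so repeat those if you need them, particularly if you're comparing sonication settings. Until filters arrive, keep cuvettes capped, and spin any buffer at top speed in a microfuge for ten minutes and use the upper half. Once you have them, filter only the diluent, since filtering the beads can remove the aggregates you're looking for.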